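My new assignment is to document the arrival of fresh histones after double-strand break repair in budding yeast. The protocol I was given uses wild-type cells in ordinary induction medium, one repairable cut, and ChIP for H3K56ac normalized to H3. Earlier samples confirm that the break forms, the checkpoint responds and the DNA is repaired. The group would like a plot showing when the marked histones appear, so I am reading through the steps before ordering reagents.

The sirtuins in these cells are intact, and nothing in the medium is there to inhibit them. They seem to clear newly deposited H3K56ac so quickly that my plot would probably be level, checkpoint response or not.

I will therefore order nicotinamide and run paired cultures, one containing 25 mM from before reassembly through the final sample. Even then I expect only a passing rise, so I will monitor cutting and repair in both and sample densely as the product appears. Rad53 blots will show whether treatment affects the checkpoint.

Using shared chromatin for both antibodies, I will calculate (H3K56ac IP/input)/(H3 IP/input) about 0.6 kb from the break and at an uncut site, plotting each against its own starting value. An increase found only at the break, and only with inhibitor, would point to deposition followed by erasure. Total H3 will be my measure of reassembly.

This behavior is known only from a narrow single-strand annealing setting, so I need a pilot to learn whether and when my system peaks.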